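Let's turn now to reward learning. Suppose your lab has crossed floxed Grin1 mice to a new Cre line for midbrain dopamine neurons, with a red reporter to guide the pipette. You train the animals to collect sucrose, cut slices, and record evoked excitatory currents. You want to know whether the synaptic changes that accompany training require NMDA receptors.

Remember that a red cell may still have its receptors. In neurogliaform cells, Nkx2.1-Cre removes nearly all synaptic NMDA current, yet Htr3A-Cre, acting on the same allele, abolishes it in roughly a quarter. Your line's fraction is unknown, and averaging could bury your effect.

So calibrate it. In each neuron, divide the isolated NMDA peak at +50 mV by the AMPA peak at −70 mV. Check raw NMDA amplitude too, because training can change AMPA currents. Split cells at the lower limit of matched, trained controls, and let the escapers serve as controls within each slice.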